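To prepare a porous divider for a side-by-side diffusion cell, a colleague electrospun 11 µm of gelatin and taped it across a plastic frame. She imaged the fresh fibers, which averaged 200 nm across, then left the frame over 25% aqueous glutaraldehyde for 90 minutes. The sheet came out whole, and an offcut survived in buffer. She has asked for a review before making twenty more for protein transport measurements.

Survival in buffer does not show that the divider is still porous. Crosslinking vapor carries plenty of water, which can swell gelatin fibers and merge them. A frame only helps handling, and much weaker glutaraldehyde leaves fibers that dissolve within about a day.

For the next batch, she should first spin roughly 175 µm of polyvinylpyrrolidone (PVP), deposit the gelatin on it, and keep the pair desiccated. Both layers then receive her existing vapor treatment in a fume hood. Although the PVP slumps into a film, it leaves the gelatin fibrous, seemingly by absorbing moisture.

She should clamp this brittle stack between the dry half-cells without bending it, then submerge it to dissolve the PVP. Four hours in 2 M glycine, two buffered saline washes, and equilibration in transport medium finish the preparation.

Evidence for the protection is limited. Before making twenty, she should treat backed and bare pieces of equal area in the same chamber volume, image both faces, and measure about 100 gelatin fibers before and after exposure.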